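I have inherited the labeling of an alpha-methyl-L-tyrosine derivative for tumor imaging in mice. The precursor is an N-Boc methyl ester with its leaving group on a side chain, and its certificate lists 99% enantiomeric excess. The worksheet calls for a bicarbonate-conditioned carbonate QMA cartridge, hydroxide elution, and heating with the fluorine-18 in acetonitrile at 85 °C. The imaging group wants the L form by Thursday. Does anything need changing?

Boc methyl esters worry me when hot base can remove a proton from the stereocenter. In that case I would move to trityl and tert-butyl protection, since tosylate elution hardly helps and bicarbonate conditioning only makes that eluate more basic.

But this is an alpha-methyl amino acid. Its stereocenter carries no hydrogen, so it cannot racemize by enolization, whatever base leaves the cartridge. New protecting groups would buy me no optical purity. I will follow the worksheet with the existing precursor and do the normal release checks.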